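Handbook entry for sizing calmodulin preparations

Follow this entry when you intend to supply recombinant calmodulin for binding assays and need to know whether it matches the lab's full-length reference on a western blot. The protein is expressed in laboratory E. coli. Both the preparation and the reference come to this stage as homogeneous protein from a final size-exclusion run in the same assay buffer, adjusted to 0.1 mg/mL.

Both samples are pure proteins in one buffer at one concentration, which makes a direct comparison of their positions sound. A pure standard can mislead when the test protein is still in whole-cell lysate, as with CfaB, which runs higher in E. coli lysate than it does when purified. Here the cellular material is gone, and buffer and load are identical, so the ordinary reference lane is all you need.

1. Take 10 microlitres each of the preparation and the reference. Their concentrations are equal, so these portions contain equal amounts of protein.

2. Add 10 microlitres of reducing 2x Laemmli buffer to each. This supplies the SDS for electrophoresis and the glycerol that settles the sample into the well.

3. Heat both tubes for five minutes at 95 degrees Celsius and spin briefly. Heating denatures the protein, and spinning recovers the condensate.

4. Load 10 microlitres of each, containing 500 ng, in adjacent wells of a 15% gel beside a ladder. This percentage resolves small proteins, and neighbouring bands are easy to compare.

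5. Run until the dye approaches the bottom. Stopping there gives good separation while keeping the protein on the gel.

6. Transfer, block and probe with the lab's usual calmodulin conditions. Choose an exposure that gives sharp bands, since their centres are what you will compare.

7. Read the preparation against the reference. Use the ladder for orientation, because gel mobility only approximates mass and the reference shows where full-length calmodulin actually runs. A clear offset or an extra band reflects a difference in the preparation and is grounds for holding it back.

8. Save the image with the batch record, so that users can see the result. A full-length preparation should match the reference, and when it does, mark the size check as passed and release it for binding assays.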